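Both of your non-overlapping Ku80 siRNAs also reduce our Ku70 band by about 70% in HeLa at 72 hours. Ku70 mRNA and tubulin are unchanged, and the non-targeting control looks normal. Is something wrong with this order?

No, nothing in these results suggests a problem with your order. Loss of Ku70 is the expected consequence of a good Ku80 knockdown. The two proteins form a heterodimer and stabilise each other, so Ku70 left without its partner is degraded. The same happens to Ku80 when Ku70 is depleted.

Your controls support this. Two non-overlapping siRNAs are very unlikely to share an off-target, unchanged Ku70 mRNA argues against direct silencing, and the tubulin and non-targeting results argue against loading or transfection effects.

You can carry on with both siRNAs, keeping a few points in mind:

- Blot for both subunits in each experiment, and describe phenotypes as resulting from depletion of the Ku heterodimer.
- If you need formal proof of specificity, express siRNA-resistant Ku80, which should restore Ku70 too. An siRNA targeting the coding region requires silent mutations in the construct, whereas one targeting a UTR needs only the coding sequence.
- Monitor viability, particularly beyond 72 hours, because Ku is essential in human cells.
- If a repair phenotype looks weak, check how much Ku remains. It is very abundant, so a small residual fraction can support substantial end joining.

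To test whether a phenotype reflects end joining rather than another Ku function, compare it with XRCC4 or ligase IV depletion.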